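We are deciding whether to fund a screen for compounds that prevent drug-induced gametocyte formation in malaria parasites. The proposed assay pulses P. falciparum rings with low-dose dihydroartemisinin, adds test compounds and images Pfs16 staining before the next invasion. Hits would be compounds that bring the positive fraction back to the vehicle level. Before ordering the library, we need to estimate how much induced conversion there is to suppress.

Start with what produces the signal. Among N parasites, suppose a fraction c converts and a further fraction m expresses Pfs16 without developing. Staining measures c + m. Exposing rings may raise m alone, in which case your hits could merely suppress a marker. The evidence is preliminary and m has no known typical size, so you must measure c another way.

Only converting parasites acquire gametocyte shape. If N-acetylglucosamine prevents multiplication after the day-0 pulse, then N parasites among R red cells give a day-1 parasitaemia of P = N/R. Counting only clearly D-shaped or elongated cells on day-4 Giemsa smears gives G = scN/R, where s is the share of converts that survive and mature on time.

Therefore 100 × G/P = 100 × sc. The term m has disappeared, leaving percentage conversion when s is near one. Use a dose most parasites survive, check for delay with later smears, and use a gexp02 reporter, if available, to help distinguish conversion from later death.

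Obtain G and P separately for drug and vehicle, and compare both G and G/P. Order the library only if morphology or an independent reporter confirms an increase. A Pfs16 rise alone does not establish any induction to suppress.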